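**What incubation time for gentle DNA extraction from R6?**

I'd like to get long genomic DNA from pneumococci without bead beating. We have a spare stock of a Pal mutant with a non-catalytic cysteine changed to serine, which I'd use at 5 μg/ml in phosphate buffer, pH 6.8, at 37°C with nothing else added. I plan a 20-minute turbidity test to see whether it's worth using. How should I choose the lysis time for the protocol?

**Best answer:** Extend your test to three hours, with a tube of enzyme-free cells alongside. Such Pal mutants, given no reductant, hardly affect pneumococci for an hour or more and then lyse them fast. At 20 minutes you could throw out a usable enzyme, or begin extracting from mostly intact cells.

Pneumococci lose some cloudiness on their own, so watch for a fall well beneath the untreated tube. Note the lag and the maximal rate separately, because fast clearing doesn't imply an early start. Set your incubation to cover both the wait and the whole drop.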